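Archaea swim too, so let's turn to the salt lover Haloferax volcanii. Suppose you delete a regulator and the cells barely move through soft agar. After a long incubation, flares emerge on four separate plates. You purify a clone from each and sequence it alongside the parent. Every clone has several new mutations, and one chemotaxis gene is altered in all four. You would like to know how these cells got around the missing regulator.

Ask yourselves who reaches the rim of a plate. Cells that overcome the defect do, and among them, those that spread fastest get there first. One clone can carry a mutation for each reason. If speed comes mostly through one gene while rescue can come through many, counting hits picks the speed gene.

The remedy is to give normal Haloferax the same journey. Inoculate at least two independent colonies, matching salt, agar, temperature, light and time. Purify cells from their rims, however ordinary those look, and sequence them with their own parent. Remove parental variants from each background, and look for large deletions too. If the chemotaxis gene turns up here, at any position, it probably reflects the plate. If it doesn't, sequence that gene from more independent rims, since two can easily miss it.

Then arrange the mutant-only changes by operon and pathway, seeking a group that could counteract the deletion.

Evidence for this effect is limited, and its frequency in archaea is uncertain. Test it by rebuilding the alleles alone and combined, and measure spreading before fresh flares appear.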